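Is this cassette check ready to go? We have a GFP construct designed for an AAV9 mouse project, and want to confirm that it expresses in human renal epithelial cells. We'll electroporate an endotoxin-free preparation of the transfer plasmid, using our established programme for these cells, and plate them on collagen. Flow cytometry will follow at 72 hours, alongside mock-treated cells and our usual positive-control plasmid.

Best answer: Endotoxin is the usual worry with sensitive cells, but your preparation takes care of it.

The thing that catches my eye is a tool from animal work being moved into culture. A vehicle that succeeds in one setting may barely enter cells in another, making a good cargo look dead. AAV9 particles added to renal cultures label only a few percent of cells, which is why one starts with AAV6 for that job and compares capsids before blaming expression.

For that to happen, though, delivery has to depend on a capsid. You are putting in naked DNA with an electric pulse. The transfer plasmid is the same whichever serotype it was meant for, and no AAV9 protein will be present. Run it as written, gate on the mock cells, and use your positive control to judge the electroporation.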